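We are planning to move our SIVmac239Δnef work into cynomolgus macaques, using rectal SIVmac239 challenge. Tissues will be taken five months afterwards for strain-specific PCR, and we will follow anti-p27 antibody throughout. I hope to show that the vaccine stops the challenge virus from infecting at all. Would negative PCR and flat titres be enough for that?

In intravenously challenged Indian rhesus vaccinees, lymph node CD8+ T cells respond to challenge-specific Nef even among animals that PCR and serology call completely protected. This probably reflects infection followed by control or clearance. It isn't established for your species or route, so looking for it would be exploratory.

Build the check around unchallenged cynomolgus macaques given the same vaccine at the same time. Their tissues will show whether background or cross-reactivity explains a signal. Read everything blind, with naive and wild-type-infected controls.

Give viable mesenteric node cells a 14-hour stimulation with 5 µg/ml of 15-mers, overlapping by 11, covering challenge-specific Nef. Stain for IFN-γ, TNF-α, IL-2 and IL-17, subtract medium-only values per combination, and count CD8+ responses exceeding 0.01%. Stain spleen with KK77 too, although protected rhesus given your vaccine look uninfected by that test.

Signals found only after challenge would indicate probable controlled or cleared infection, while their absence wouldn't prove exclusion. Make protection from overt infection your main claim, and report the Nef findings separately.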